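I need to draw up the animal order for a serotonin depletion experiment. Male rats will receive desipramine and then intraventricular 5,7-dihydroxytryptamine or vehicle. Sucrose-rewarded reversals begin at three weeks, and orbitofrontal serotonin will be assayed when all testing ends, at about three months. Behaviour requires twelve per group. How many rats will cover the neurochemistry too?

The assay comes long after the treatment, which matters whenever an effect can clear in the meantime. Next-day counts of Anaplasma bacteria run low for such a reason, as the compartments they occupy in cells have begun to empty.

For serotonin to return, though, its neurons must survive. They largely do after cortical infusion, where an 80% orbitofrontal deficit can vanish in about three months and verification needs a separate early cohort. Our infusion goes into the ventricles, damages the cell bodies as well, and leaves depletion of around 80% or more after testing.

The behavioural rats can therefore supply the tissue. With an SD of 30 percentage points, four per group would suffice, so I'll order twelve per group plus our usual surgical spares.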